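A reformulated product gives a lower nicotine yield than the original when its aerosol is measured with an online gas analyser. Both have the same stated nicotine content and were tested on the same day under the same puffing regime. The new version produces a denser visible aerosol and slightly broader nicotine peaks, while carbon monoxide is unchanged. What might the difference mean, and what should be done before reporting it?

The lower yield may be a measurement artefact. A gas analyser sees only vapour, and a denser aerosol can hold more nicotine in droplets. Broader peaks suggest deposition and re-evaporation, while unchanged carbon monoxide argues against leaks or dilution. If this is heated tobacco, nicotine can read lower and later with successive sticks, probably because accumulating deposits retain it, penalising a product tested second.

Before reporting:

1. Check whether nicotine falls or increasingly lags carbon monoxide in run order. If so, retest each product in short runs with clean lines and fresh filters, keeping the earliest sticks, before drift begins.
2. Collect both aerosols on Cambridge pads with backup sorbent, at least in triplicate, and measure nicotine by GC. Matching yields implicate the online method, while a persistent gap indicates lower delivery.
3. Check for cold spots, increase inlet heating within its rating, and integrate peaks back to baseline. A shrinking gap points to sampling losses.
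4. Assay both products' nicotine content and ask about added acids or glycerol, which can alter evaporation or interfere spectrally.

If the methods still disagree, report the GC result as the total yield.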